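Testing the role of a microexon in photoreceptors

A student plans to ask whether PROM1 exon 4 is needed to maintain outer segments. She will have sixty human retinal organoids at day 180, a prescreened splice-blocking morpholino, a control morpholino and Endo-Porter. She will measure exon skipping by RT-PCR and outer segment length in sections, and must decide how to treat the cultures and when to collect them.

Skipping of this exon accumulates over four weeks, and outer segment shortening becomes clear only at the end. Sampling after a few days invites rejection of a useful oligo or escalation to toxic concentrations. One dose followed by washout is not a dependable shortcut, since it is unclear whether the rise requires continued uptake from the medium. The student should give 10 µM morpholino with 6 µM Endo-Porter weekly, treat matched controls alike, watch lactate dehydrogenase release for injury, and assess splicing and length at week 4.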